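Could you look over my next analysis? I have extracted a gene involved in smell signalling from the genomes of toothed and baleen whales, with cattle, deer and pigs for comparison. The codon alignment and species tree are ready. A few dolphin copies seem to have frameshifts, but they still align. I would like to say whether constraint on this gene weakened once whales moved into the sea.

Plan on separate answers for toothed and baleen whales. RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, and labelling all whales as test gives them one K. Either group could drive significant intensification (K > 1) while the other is relaxed (K < 1), even though both live at sea.

1. Verify the frameshifts and map them onto the tree. Keep those copies, masking disrupted codons.
2. Run all whales for a provisional result.
3. Run toothed whales, including internal branches, with the land mammals explicitly set as reference and baleen whales unlabelled. Then swap the two whale groups.
4. Correct for multiple tests and compare K estimates. If directions agree, the overall result is a fair summary. Otherwise, report both groups individually.

Should a set containing the broken copies show intensification, suspect mixed regimes or misalignment. Also rerun without those copies to learn whether intact ones are relaxed. A nonsignificant group remains unresolved, and relaxation alone would not prove that the gene has stopped working.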